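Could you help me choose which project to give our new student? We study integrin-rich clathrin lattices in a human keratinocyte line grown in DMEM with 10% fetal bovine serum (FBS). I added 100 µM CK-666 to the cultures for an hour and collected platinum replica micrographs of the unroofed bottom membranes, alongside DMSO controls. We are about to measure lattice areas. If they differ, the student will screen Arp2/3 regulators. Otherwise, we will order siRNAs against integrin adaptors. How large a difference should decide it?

First establish whether the drug removed branched actin. In 2–10% serum, much of it survives CK-666, so a small difference could send your student away from a pathway that matters. Score the fraction of lattices touching branched networks in your existing images. If branches are common after treatment, repeat as follows.

1. Put attached cells in DMEM with 0.1% FBS for about 18 hours.
2. Change to L-15 containing 0.1% FBS and 200 µM CK-666, using 4 µL of 100 mM stock per 2 mL. Incubate for 4 hours at 37°C without added CO₂. These are working conditions with qualitative support.
3. Run identically starved cells with 0.2% DMSO as your baseline, since starvation enlarges flat lattices somewhat. Keep a third group in 10% FBS.
4. Move coverslips quickly into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Sonicate for one second and fix at once in 2% glutaraldehyde.
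5. Score branches again in all groups. Controls should keep them and most treated lattices should lose them. Unbranched filaments will persist.
6. Count flat, domed and spherical lattices and measure their areas. Confirm any enlargement by fluorescence in intact cells.
7. Test recovery by switching both drug and vehicle groups into warm L-15 with 10% FBS, unroofing every 30 seconds. Shapes can approach normal within two minutes.

Watch for rods, probably of actin and cofilin, which may signal stress. If cells detach, skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they cannot bear low serum at all, keep the serum and report partial inhibition.

Choose the Arp2/3 screen if flat lattices reproducibly grow relative to the starved control. Favor the adaptors if branches disappear and lattices stay unchanged. Unchanged lattices that still have branches cannot settle the choice.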